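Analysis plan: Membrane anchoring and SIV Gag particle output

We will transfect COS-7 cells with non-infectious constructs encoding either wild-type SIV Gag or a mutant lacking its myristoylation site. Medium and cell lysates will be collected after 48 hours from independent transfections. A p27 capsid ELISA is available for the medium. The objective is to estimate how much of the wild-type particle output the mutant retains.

A ratio taken straight from the ELISA could credit the mutant with particles it never made, since soluble antigen also gives signal. In one HIV-1 Gag–GFP THP-1 line, PCLX-001 raises supernatant p24 while particle release becomes undetectable. Whether this SIV mutant behaves similarly is unknown, so both readouts will be compared.

Medium will be cleared at 3,000 g for 10 minutes and divided. One portion will be assayed by ELISA. The other will be spun through 20% sucrose at 35,000 rpm in an SW 55 Ti for 1 hour at 4°C. Pellets will be resuspended in 100 µl, and 30 µl will be blotted for Gag within the linear range.

Mutant medium spiked with 4 ml of wild-type supernatant will test recovery. An empty spiked or wild-type lane will require troubleshooting and a repeat. An empty mutant lane will be recorded as below detection.

Mutant-to-wild-type ratios will be calculated for each assay. Agreement will support ELISA for this construct and harvest time. If the ratios differ, even when both fall, we will report the pellet ratio.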